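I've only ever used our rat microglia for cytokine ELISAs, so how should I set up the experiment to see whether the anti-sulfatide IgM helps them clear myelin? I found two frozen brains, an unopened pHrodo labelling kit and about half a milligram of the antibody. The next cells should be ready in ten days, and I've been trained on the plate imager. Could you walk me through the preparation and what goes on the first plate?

I'd make pHrodo-labelled myelin this week, then use the first plate to titrate the IgM with and without active complement, since IgM works largely through complement receptors. Order an azide-free control IgM, cytochalasin D and complement-preserved rat serum now.

- To isolate myelin, homogenise the brains in cold 0.32 M sucrose, layer over 0.85 M, and spin at about 75,000 g for 30 minutes. Collect the white interface, wash twice in cold water, and repeat the gradient. Frozen brains are fine, provided they're adult.
- Measure protein by BCA, then label about 1 mg in bicarbonate at pH 8.3 for 45 to 60 minutes, using the kit's dye guidance and avoiding Tris. Wash until the supernatant is clear and freeze single-use aliquots at -80°C.
- Check that a drop brightens at pH 4.5, and confirm that your IgM binds the labelled myelin using an anti-IgM secondary.
- Seed about 20,000 microglia per well in a 96-well imaging plate, one or two days ahead, with PBS in the edge wells.

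On the first plate, give triplicate wells of cells myelin with vehicle (matched antibody buffer) or myelin with each IgM at 1, 5 and 20 µg/ml. Do this in both 5% active serum and serum heated at 56°C for 30 minutes. Add cells alone, myelin without cells, and cells pretreated with 5 to 10 µM cytochalasin D plus myelin. That's 51 wells and uses very little antibody.

Preincubate myelin with antibody for 30 minutes at 37°C, then add it with the serum at about 1 µg per 100 µl well. Pass the myelin through a fine needle beforehand, because clumps ruin the analysis. Image hourly for six hours, then every two hours if you can, finishing at 24 and measuring integrated fluorescence per cell.

While uptake is still rising, compare against vehicle to see whether your antibody increases it, and against control IgM to see whether the increase is specific. Control IgM can push uptake below vehicle over 24 hours, making an inactive antibody look helpful. This may depend on the product, so try a second nonbinding IgM if yours does it. If everything plateaus early, reduce the myelin. Then repeat the best dose in three independent preparations, keeping both controls on every plate.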